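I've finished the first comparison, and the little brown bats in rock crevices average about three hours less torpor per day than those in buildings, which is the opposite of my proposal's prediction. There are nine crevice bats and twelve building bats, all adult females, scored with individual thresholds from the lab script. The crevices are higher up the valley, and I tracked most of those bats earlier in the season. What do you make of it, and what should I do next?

I wouldn't read it as a roost effect yet. Check the thresholds first. Early in the season at cool sites, bats can have cold skin for days, even at emergence, so a script using modal or pre-emergence temperature could set your crevice cutoffs too low and hide torpor.

Compare thresholds and daily minimum temperatures between groups, and look for cold stretches scored as normal. Rescore with each bat's 80th percentile of all readings minus 3°C, and with one common cutoff. The percentile rule is unvalidated and needs over a fifth of readings to be warm, so if cutoffs stay in the 20s, treat those durations as lower bounds.

Roost type is also tangled with season and elevation. If the earlier crevice bats were mostly pregnant and the building bats were post-lactating, that alone could produce the gap. Colder conditions higher up would usually increase true torpor.

Plot daily torpor against date, coloured by roost type and marked by reproductive status, and compare bats tracked in overlapping weeks. Then fit a mixed model with roost type, air temperature and either stage or date, with bat as a random effect. Twenty-one animals won't support much more. If the difference shrinks towards zero, timing probably explains it, but with little overlap no model can separate the two.

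If the gap survives, it may well be real, since sun-warmed rock holds heat and can make staying warm cheap. Loggers in both roost types over the same weeks would test that, even after the bats leave. Otherwise, report the difference with the confounding stated, and track both groups concurrently next season.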